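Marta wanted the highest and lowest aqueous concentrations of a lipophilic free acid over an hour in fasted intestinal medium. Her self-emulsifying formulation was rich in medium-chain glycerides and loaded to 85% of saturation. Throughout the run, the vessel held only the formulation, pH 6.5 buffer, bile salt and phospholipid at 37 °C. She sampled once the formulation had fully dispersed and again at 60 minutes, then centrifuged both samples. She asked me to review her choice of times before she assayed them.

Marta's times are appropriate. A heavily loaded medium-chain formulation needs special timing when it is digested. In the first minutes after lipase is added, drug can move into a dense oil and precipitate, then partly return to the aqueous phase. The endpoint can then miss the minimum, and the samples to take are one just before enzyme and one about 5 minutes after.

Her vessel contained no enzyme, however. Without lipolysis, there is no digestion-driven dip to catch. Any loss should come from gradual precipitation or separation after dilution, so the freshly dispersed sample is the sensible high and the last sample is the sensible low. She can proceed in the ordinary way.

1. Keep the two chosen times. There is no need for lipase inhibitor or an extra early sample.
2. Check that both tubes were centrifuged promptly and identically, for example at 9,800 g and 37 °C for 15 minutes.
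3. Withdraw the supernatant without disturbing any settled material, and dilute it in a solvent that keeps the drug dissolved for assay.
4. Assay a well-mixed, uncentrifuged aliquot to obtain the total concentration.
5. Calculate percent aqueous as 100 × aqueous concentration / total concentration, allowing for the assay dilutions. No correction for enzyme volume is needed.
6. Report the first value as the high and the final value as the low. If they agree within assay variability, report that the concentration showed no detectable change.

The first value may be close to the total, because fine droplets remain in the supernatant and their drug counts as aqueous. That is expected, although it does not mean that all the drug is freely dissolved. Her report should state that the range describes one hour of dispersion in this medium. I approved the samples for assay as they stood.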